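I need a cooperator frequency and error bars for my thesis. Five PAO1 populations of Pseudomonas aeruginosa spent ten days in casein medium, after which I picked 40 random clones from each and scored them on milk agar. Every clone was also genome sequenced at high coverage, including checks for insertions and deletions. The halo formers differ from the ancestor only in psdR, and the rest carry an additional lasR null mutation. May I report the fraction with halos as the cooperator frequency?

You may. The fraction with halos overstates cooperation when a casein population contains rpoS mutants, which digest milk visibly but leave aminopeptidase production to their neighbors. With uncharacterized clones, you would look for these by testing growth on N-acetyl-L-glutamate as the only nitrogen supply. However, you have a genome for every clone counted, and your halo formers are altered only in psdR. That change improves a cell's own peptide uptake and does not make it a cheater. An extra screen is unnecessary.

Divide the number of halo formers by 40 for each population, and attach a 95% Wilson binomial interval. At this sample size, expect a margin of about 15 percentage points either way for frequencies near one half.

Show all five estimates in the figure, with their mean and standard deviation. The populations are your independent replicates, so avoid pooling the 200 clones into a single interval. In the legend, state that the values describe day ten and that milk phenotypes agreed with the sequenced genotypes.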